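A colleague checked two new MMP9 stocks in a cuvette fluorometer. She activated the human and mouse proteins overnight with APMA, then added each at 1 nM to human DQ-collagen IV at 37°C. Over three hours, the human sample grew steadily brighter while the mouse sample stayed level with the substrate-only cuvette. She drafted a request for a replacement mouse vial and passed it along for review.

Hold the request, because a healthy vial could give exactly these readings. At this concentration, human MMP9 digests human collagen IV, whereas active mouse MMP9 reportedly leaves no detectable signal. Using cuvettes does not change that pairing. The evidence is sparse, so test this stock directly. Follow 25 µg/ml DQ-gelatin for 30 minutes, starting with 1 nM mouse or 0.25 nM human enzyme. Subtract the blank slope and divide by enzyme concentration, checking by dilution that the rates scale. Question the mouse stock or its activation only if gelatin also stays dark.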